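Compare something with nothing, and you measure everything it does, including whatever any similar thing would do.

For example, fly geneticists silence genes with RNA hairpins. In neurons, even a hairpin with no target can activate the energy sensor AMPK, possibly by engaging the silencing machinery. Against flies expressing no hairpin, the rise seems to belong to the silenced gene. The informative control expresses a targetless hairpin.

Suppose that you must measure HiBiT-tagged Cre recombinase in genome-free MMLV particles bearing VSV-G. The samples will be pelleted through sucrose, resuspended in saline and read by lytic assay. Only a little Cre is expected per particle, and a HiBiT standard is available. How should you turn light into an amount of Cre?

Here too, the feature of interest comes inside something larger, whose own effects will be counted unless the control shares them.

| Part | Flies | Cre assay |
|---|---|---|
| Specific feature | Targeting sequence | HiBiT |
| What comes with it | Expressed hairpin | Particle |
| Incomplete control | No hairpin | Saline or untransfected medium |
| Matched control | Targetless hairpin | Particles with untagged Cre |

A simple blank would overstate Cre, and could supply a number when none is there.

**What to remember:** untagged MMLV/VSV-G particles give their own lytic signal, for reasons still unproven, so judge scarce cargo against them.

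- Process about three independent untagged preparations identically, and measure p30 capsid in every sample.
- Read them with the tagged samples, undiluted and diluted tenfold and hundredfold, and subtract buffer.
- Within the linear range, scale the untagged reading to the tagged sample's p30 and subtract it.
- Convert the remainder with the standard only if it exceeds three standard deviations of the untagged preparations at that input.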